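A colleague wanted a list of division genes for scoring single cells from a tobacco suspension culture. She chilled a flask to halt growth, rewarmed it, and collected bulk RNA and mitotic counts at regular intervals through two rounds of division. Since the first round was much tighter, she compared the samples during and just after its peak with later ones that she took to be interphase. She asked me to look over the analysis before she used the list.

This list could label growing cells as dividing cells. Division transcripts can peak before mitosis is visible, so her "division" samples may already reflect growth, while her "interphase" samples may catch preparation for the next round. The first cycle after chilling may also be abnormal, however tight it looks.

I recommend contrasting the run-up to the second division with the growth phase after the first. In cold-shocked Dictyostelium, that means about 5–7 hours against 3 hours. The evidence there is thin, and tobacco needs its own windows.

To find them, she should bin genes by peak time, cluster untreated single cells separately, and test each cluster's markers against each bin with a hypergeometric test, using genes measured in both datasets as background. The bins matching the dividing and growing clusters settle the windows. Mitotic annotation alone cannot do that, since an abnormal first cycle can also look mitotic.

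She should keep genes that peak in the division window and significantly exceed the reference, check that ribosomal genes do not dominate, and validate with an independent phase reporter.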